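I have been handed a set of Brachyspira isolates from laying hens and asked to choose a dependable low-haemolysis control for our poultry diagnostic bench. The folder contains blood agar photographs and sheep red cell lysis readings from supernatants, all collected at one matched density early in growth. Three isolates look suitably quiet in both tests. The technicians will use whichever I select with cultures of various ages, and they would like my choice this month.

These readings come from whatever lytic activity is present in the broth at harvest, so each captures one point in growth. In B. hyodysenteriae, a strain can look weak on agar and at OD600 0.25 but match a strong reference near 0.55. I do not know whether these hen isolates behave similarly, and I need to check before trusting one as a control.

I will run pilot growth curves to choose early and later harvests covering the bench's working range. At each, I will collect supernatants from independent cultures of the candidates and density-matched strong and weak references. Using washed sheep cells, I will convert absorbances to percentage lysis with 100 × (sample − broth)/(detergent − broth), diluting anything that saturates.

My choice must remain clearly below the strong reference at every harvest, allowing for control scatter and multiple comparisons. A candidate that catches up is density dependent and unsuitable. If its activity is still rising, I will sample later before deciding. More repeats of the early measurement would not settle this.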